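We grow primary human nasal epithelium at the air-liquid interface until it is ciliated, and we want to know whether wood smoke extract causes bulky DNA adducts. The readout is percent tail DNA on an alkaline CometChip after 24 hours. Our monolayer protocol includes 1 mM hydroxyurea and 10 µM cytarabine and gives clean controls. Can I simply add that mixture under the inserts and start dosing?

Test lower inhibitor concentrations first. Hydroxyurea (HU) and cytarabine (AraC) reveal adducts by holding excision repair gaps open, but in differentiated bronchial cultures your recipe also damages vehicle controls, even though monolayers tolerate it. If nasal tissue behaves similarly, that background could hide a modest smoke response.

Center a pilot on 0.25 mM HU with 2.5 µM AraC. Put 0, 0.125, 0.25, 0.5 or 1 mM HU in the basal medium for all 24 hours, with AraC at one hundredth of the molar concentration. At each level, wash off mucus and apply either vehicle or about 0.57 µg/cm² benzo[a]pyrene apically.

Keep a pair that reveals benzo[a]pyrene damage, causes no cytotoxicity itself, and holds controls at or below roughly 20–30% tail DNA. Check toxicity by barrier resistance and apical lactate dehydrogenase release. Then test the extract with and without that pair, giving each arm its own vehicle control.

These starting values rest on limited bronchial work, so let your nasal pilot decide the final concentration.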